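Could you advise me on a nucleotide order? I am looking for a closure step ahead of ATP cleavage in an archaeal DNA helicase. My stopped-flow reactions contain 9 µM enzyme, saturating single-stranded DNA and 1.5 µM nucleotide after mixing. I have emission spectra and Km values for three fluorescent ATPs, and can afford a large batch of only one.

Buy the analog whose diphosphate has a Kd well below 9 µM, ideally 1 µM or less, provided its triphosphate binds quickly and is cleaved. First test small amounts of each diphosphate against helicase-DNA, fitting kobs = kon[diphosphate] + koff to get Kd = koff/kon. Spectra and Km will not reveal whether product falls off, losing enough fluorescence to erase the small rise from closure.

Should closure limit cleavage, both will have the same rate. Order ATPγS with that label too, and confirm it stays essentially intact during recording. A remaining slow phase argues that closure happens first.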